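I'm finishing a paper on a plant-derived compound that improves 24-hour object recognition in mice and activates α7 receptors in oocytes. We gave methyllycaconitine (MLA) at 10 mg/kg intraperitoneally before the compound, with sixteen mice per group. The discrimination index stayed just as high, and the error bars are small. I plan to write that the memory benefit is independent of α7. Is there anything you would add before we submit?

Scores like yours arise either when α7 is unnecessary or when too little antagonist reaches it. Your MLA dose may occupy only about a sixth of brain α7 receptors, so report the result as inconclusive. Evidence on this is limited and mixed across labs, so check forebrain radioligand binding in separately dosed mice: fractional occupancy is 1 − treated/vehicle specific binding. Then repeat with a blocker you have shown to approach saturation, such as subcutaneous NS-6740 at 10 mg/kg, ten minutes before a low effective compound dose. Include blocker-only and known-agonist controls.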